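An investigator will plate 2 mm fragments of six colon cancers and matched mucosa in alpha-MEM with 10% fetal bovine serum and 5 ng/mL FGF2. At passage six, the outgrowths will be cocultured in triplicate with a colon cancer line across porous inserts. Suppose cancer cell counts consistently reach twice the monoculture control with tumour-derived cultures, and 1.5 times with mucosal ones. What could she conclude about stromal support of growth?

The first thing to consider is what will be growing by passage six. Explants in serum and FGF2 strongly favour fibroblast-like stromal cells, while epithelial and immune cells are usually lost. Enough carcinoma cells persisting to explain the effect across six patients is unlikely, and vimentin, cytokeratin and CD45 staining would readily confirm this. Expansion also selects and activates fibroblasts, so the mucosal cultures may be more supportive than resting mucosa. But both sets have the same culture history, which would tend to narrow their differences rather than create a consistent one.

Stromal cell number deserves a closer look. The gains over monoculture are 100% and 50%, so roughly twice as many tumour-derived cells could explain the gap without any greater activity per cell. With equal seeding and a coculture of a few days, that much divergence is not especially likely, and counting the stromal cells at the end would settle it.

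FGF2 or serum could stimulate the cancer line directly, but that cannot explain the result if all wells, including monocultures, receive the same assay medium. Carryover on washed cells should be small and similar for both stromal types.

She could reasonably conclude that cultured stromal cells from both sources increase cancer cell numbers without direct contact, most likely through diffusible factors, and that tumour-derived cultures do so more strongly. They yield about a third more cancer cells than the matched mucosal cultures, so support is enhanced in tumour-derived stroma but is not unique to it. The conclusion applies to these expanded cultures and this cancer line. Counts alone do not distinguish faster division from better survival, identify the factor, or establish the size of the effect in a tumour.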